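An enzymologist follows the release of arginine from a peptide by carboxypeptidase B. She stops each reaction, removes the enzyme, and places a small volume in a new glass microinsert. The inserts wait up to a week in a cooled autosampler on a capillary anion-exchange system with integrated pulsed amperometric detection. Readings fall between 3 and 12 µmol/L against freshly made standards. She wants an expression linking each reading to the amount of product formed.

Start with what reaches the electrode. Arginine passes through the column almost unretained, together with something that unwashed glass apparently releases. Their signals approximately add. For true concentration C, storage time t, and any adsorptive loss L, a reading against polypropylene standards is

R ≈ C − L + b(t),

where b(t) is the insert's contribution in arginine equivalents.

A recovery test yields only b − L, so it cannot separate gain from loss. Pure water has C = L = 0 and isolates b. She should therefore inject water from identical inserts, fresh and after the longest wait, before blaming adsorption for anything.

With little loss, the percentage bias is 100b/C, and staying below 5% requires C > 20b. Fresh standards in glass would cancel only b(0), leaving all the subsequent growth.

In vials, b rises from around half a micromole per liter to two or three over a refrigerated week. The evidence is sparse and inserts may differ, but anything similar would fail her entire range. She should repeat the assay in polypropylene, confirm the stored blanks, and multiply the corrected assay's readings by dilution and reaction volume to obtain product formed.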